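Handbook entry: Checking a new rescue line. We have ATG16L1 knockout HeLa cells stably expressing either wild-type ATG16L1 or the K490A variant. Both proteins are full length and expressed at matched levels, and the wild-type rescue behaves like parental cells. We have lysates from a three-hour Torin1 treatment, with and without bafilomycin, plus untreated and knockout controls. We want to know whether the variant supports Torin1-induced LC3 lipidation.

1. Read the construct map, because deletions in the WD40 propeller change the interpretation. Losing one repeat nearly eliminates canonical lipidation and can stop FIP200 binding despite an intact binding site. Losing the entire domain is milder, but can delay induction by hours and lower basal turnover, which one stimulated sample may miss. These proteins retain all seven repeats, and K490A is expected to spare the Torin1 response. The usual comparison is therefore appropriate.

2. Blot the existing lysates for LC3 and divide each LC3-II signal by its loading control, so that unequal loading does not pass for a difference in activity.

3. Subtract the value without bafilomycin from the value with it. This estimates flux, since the drug preserves LC3-II that lysosomes would have destroyed.

4. Compare the variant with the wild-type rescue and knockout across replicates. Findings on WD40 mutants vary among labs, and these controls check the expectation in our cells.

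5. If the variant matches the rescue, record that it supports Torin1-induced lipidation and proceed.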